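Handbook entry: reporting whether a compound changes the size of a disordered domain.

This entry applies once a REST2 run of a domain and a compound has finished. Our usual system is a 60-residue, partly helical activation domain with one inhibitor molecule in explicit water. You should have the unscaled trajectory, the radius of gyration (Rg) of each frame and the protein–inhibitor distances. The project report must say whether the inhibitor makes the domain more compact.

1. Simulate the domain alone (apo), matching force field, box, temperature ladder and approximate length. Unbound frames can be about 1 Å more expanded than apo despite passing convergence checks, enough to explain an entire apparent compaction. Without apo, report the inhibitor's effect as undetermined.

2. Label unscaled frames as bound when any protein and inhibitor heavy atoms lie within 6 Å, so every run shares one definition.

3. Report Rg(bound) − Rg(apo), adding blocking errors in quadrature. A difference within error means no detectable size change. Compare all frames with apo for the net effect.

4. Report Rg(unbound) − Rg(apo). If it rivals the bound–unbound gap, that gap does not demonstrate compaction. Evidence on this offset is limited, so check it with independent repeats.

5. Map Rg against Sα, a smooth count of helical six-residue windows, because compact helical states can gain population while mean size holds steady.

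6. Compare bound and apo populations in the compact basin, with Sα just above the main apo minimum or higher. Vary both thresholds, since a trustworthy shift should survive.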